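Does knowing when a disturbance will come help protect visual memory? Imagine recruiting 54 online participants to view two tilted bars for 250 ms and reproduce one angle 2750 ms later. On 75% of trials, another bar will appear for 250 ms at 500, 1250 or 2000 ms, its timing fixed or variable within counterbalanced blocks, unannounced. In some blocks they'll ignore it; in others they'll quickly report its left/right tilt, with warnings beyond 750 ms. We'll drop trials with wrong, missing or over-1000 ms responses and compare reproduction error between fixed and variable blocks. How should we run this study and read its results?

One possibility is that people protect memory by neglecting the interrupting bar when they can anticipate it. But a left/right judgement takes roughly 450–600 ms, warnings discourage delay, and you discard wrong or missing responses. A trade-off would need appreciably slower responses or more exclusions in fixed blocks, whereas predictability usually speeds responses. You can check both directly, and the ignore blocks have no competing response to sacrifice.

Timing is tightest at 2000 ms, which leaves about 750 ms before recall if both intervals share an origin. Most responses will finish by then, and the few overlaps should matter little, which you can confirm by excluding them.

I would run it as planned, with each fixed onset equally represented and blocks long enough to learn the timing, ideally a few dozen trials. Compare each person's absolute angular error between fixed and variable blocks at matched onsets, separately for ignoring and responding. Report interruption speed, accuracy and exclusions alongside. Lower error in fixed blocks, with equal or better interruption performance, would support protection by temporal predictability, especially if the benefit exceeds that on trials with no bar. With 54 people, a null result would argue against a moderate benefit but leave a small one possible.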